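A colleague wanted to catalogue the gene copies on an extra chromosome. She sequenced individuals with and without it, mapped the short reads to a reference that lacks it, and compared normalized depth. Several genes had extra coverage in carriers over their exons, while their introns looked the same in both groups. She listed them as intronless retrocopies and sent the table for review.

That table could label complete genes as intronless. Introns that have diverged far enough yield short reads that cannot align, leaving excess depth only over conserved exons. She should map carrier and noncarrier long reads with a genomic aligner. Extra carrier coverage continuing through variant-rich introns indicates a complete duplicate. She should then separately realign candidate reads, including clipped and unmapped ones, with a splice-aware tool such as GMAP, because ordinary alignment can miss real retrocopies. Direct exon-exon joins support a retrocopy. Until then, the table should say "exons amplified, structure unresolved."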